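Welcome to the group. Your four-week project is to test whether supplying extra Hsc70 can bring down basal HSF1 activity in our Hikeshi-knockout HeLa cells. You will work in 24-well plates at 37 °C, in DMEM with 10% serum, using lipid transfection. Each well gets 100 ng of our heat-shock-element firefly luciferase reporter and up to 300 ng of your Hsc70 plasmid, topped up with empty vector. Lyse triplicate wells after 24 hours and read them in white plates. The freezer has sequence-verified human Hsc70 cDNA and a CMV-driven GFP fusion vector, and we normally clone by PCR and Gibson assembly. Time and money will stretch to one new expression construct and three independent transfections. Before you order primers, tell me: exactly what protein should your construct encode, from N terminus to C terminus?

The easy construct is GFP fused to ordinary Hsc70, so let's see whether we could interpret its result. Our reporter depends on HSF1 binding DNA in the nucleus, where Hsc70 helps restrain it. Hikeshi is the import carrier for Hsp70 family proteins, and our cells lack it. Extra Hsc70 could therefore accumulate mostly in the cytoplasm, and an unchanged signal might mean only that too little reached HSF1. Hikeshi is best known for its role during heat shock, and some Hsc70 may enter by other routes at 37 °C, but we shouldn't stake our only construct on that. The fusion would be roughly 100 kDa, too large to diffuse in efficiently. An SV40 nuclear localisation signal gives it a route through importins that does not need Hikeshi.

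Where should the additions go? Hsc70 ends in EEVD, whose free carboxyl terminus binds co-chaperones such as HOP and CHIP, so everything belongs at the N terminus. GFP might hinder the protein even there, but such fusions are generally functional with a flexible linker, and it lets us see where the protein goes. We can keep it.

Could the light change without HSF1 changing? Firefly luciferase is itself a chaperone client, so better folding could mask repression, while heavy CMV-driven expression could compete with the reporter and mimic it. Empty vector balances DNA and promoter load, but not effects on the enzyme. That risk merits a cheap control without altering our design. Renilla alone would not settle it, because it is a different protein with different folding needs.

So we will encode, from N to C terminus, GFP with its starting methionine and no stop codon, a GGSGG linker, the SV40 signal PKKKRKV, a GGGGSGGGGS linker, and full-length wild-type human Hsc70, ending in its native EEVD followed immediately by a stop. I am confident this is the best use of our one construct, though whether it lowers HSF1 activity remains the experiment, and our conclusion will concern Hsc70 supplied to the nucleus. Before lysis we should confirm nuclear green fluorescence, and each transfection should include parallel wells with a borrowed constitutive firefly reporter at the same Hsc70 doses.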